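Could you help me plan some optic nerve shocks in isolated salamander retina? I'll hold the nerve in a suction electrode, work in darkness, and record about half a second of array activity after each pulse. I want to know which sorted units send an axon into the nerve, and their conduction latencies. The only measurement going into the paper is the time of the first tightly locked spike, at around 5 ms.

Standard antidromic identification will do this job. Nerve shocks become hard to interpret when the excitation over the following tens of milliseconds is attributed to gap-junction feedback, since that firing usually survives a gap-junction blocker. You are measuring only the spike that travels back along the axon, so the origin of later firing has no bearing on your result.

1. Keep about 5 mm of nerve and draw its tip into the suction electrode.
2. Give 100–200 bipolar pulses, 1–1.5 seconds apart, using 10–50 V and 0.02–0.5 ms.
3. Align each unit's spikes to pulse onset and blank the artifact, which covers the first few milliseconds.
4. Identify units with a sharp rise in firing within 10 ms as antidromically driven. Leave the others unclassified.
5. For each driven unit, calculate the median latency, its spread, and the fraction of pulses that evoke the spike.

Report those units as ganglion cells with axons in the stimulated nerve, together with their latencies.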